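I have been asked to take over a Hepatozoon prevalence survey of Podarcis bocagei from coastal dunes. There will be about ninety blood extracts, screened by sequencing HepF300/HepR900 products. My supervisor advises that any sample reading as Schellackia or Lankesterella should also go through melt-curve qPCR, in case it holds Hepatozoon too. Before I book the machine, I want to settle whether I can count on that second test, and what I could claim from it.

Yes, I can rely on it to reveal co-infections that single traces conceal, though it will still miss some infections. It is worth doing because a clean eimeriorinid trace can come from a lizard with Hepatozoon, even if only a few such Podarcis are known. Each of those reads goes into my spreadsheet as "eimeriorinid present, Hepatozoon undetermined".

I will use JM4_F/JM5_R, with 2 µl of 10 ng/µl DNA in 20 µl and a cutoff at cycle 35. Every plate gets a blank and a Hepatozoon standard to fix the peak near 81°C. I need that peak, as a rising curve might just be the eimeriorinid. A mixture adds another about 1–2.5°C higher, which I will verify by sequencing.

Since this is a prevalence survey, I should book for all ninety. The conventional PCR loses about a quarter of the infections qPCR finds. Light infections count here, so negatives get a second extract. Eimeriorinid samples with the Hepatozoon peak or sequence become co-infections, and those with neither, given sound controls, become "not detected".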